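When unpurified cardiomyocyte cultures made from human induced pluripotent stem cells (iPSCs) are replated as monolayers, their age at dissociation determines how well the new sheet conducts. Cultures replated by day 18 of differentiation form branched pathways and conduct uniformly. Those replated on day 21 or later form mostly separate clusters, conduct more slowly, and show disordered waves or missed beats, even after 10 or more days of recovery. Cultures left in their original wells keep conducting uniformly as they age.

The usual plan of maturing cells first and replating them for recording therefore creates defects that you could mistake for the effect of a drug, mutation or material. Watch for any schedule that dissociates a mixed culture at three weeks or later and then needs it to conduct as one sheet. The problem occurs in the m34Sk3 line differentiated by Wnt modulation, with more limited evidence in iSMA6L.

One possible explanation is that cardiomyocytes lose the ability to organise into connected pathways at around day 20. Another is that older cultures contain more matrix and break up into clumps.

Replate by day 18, and do all further ageing on the final substrate. Days 12-18, once coordinated beating has begun, are a practical window. To record on day 40, for example, replate on day 15 and leave the sheet in place for 25 days. Keep the replating day the same across groups, and retain undissociated controls of the same age.

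For early replating, a workable procedure is to dissociate with TrypLE for 5 minutes at 37°C, seed on Matrigel in RPMI/B27 with 10 µM Y-27632, and wait at least 10 days before recording. You can assess the sheets by optical mapping at 60 and 100 beats per minute, looking for unbroken wavefronts and one response to every stimulus.

The boundary near day 20 may differ with other lines, media or dissociation methods, and may not apply to purified cells. Before relying on late replating in those settings, replate sister wells on about days 15 and 25 at equal viable density, then map both alongside undissociated controls on about day 40. Keep a late schedule only if the late sheets conduct uniformly and as fast as the early ones. Otherwise, replate by day 18 and let the cells mature where you will measure them.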